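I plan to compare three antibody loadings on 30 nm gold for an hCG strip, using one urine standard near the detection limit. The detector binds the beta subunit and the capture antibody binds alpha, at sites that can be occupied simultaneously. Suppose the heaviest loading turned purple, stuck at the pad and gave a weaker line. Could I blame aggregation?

The usual suspect for a paradoxically faint line is antigen overload, which your low standard excludes. Fading with extra antibody also resembles competition for a limited supply, as when excess random DNA erases a protein's signal on a labelled probe, possibly by drawing the protein away. On same-antibody strips, heavier coating or more conjugate can weaken the line, probably by covering capture sites, although labs differ and each such strip needs checking.

But that requires both antibodies to want the same site, and yours can bind together. The purple colour and trapped gold, meanwhile, are classic signs of clumping. So yes, attribute it to aggregation, discard that preparation, and choose the stable loading with the best line and a clean blank.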